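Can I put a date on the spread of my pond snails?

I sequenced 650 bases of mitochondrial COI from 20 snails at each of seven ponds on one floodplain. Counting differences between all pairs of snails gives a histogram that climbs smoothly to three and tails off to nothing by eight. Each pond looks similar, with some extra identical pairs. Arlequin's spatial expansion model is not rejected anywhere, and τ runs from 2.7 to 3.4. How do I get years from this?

**Best answer**

You can convert τ directly, in the usual way.

The time to hesitate is when pairwise differences form two peaks away from zero, or when the sites' τ values split into two groups. The model has room for only one expansion peak, so it can follow the dominant one, ignore the other and still pass. You would then need to simulate successive expansions before dating anything.

Your histogram has one hump at three, both overall and within ponds, and your estimates all sit on it. The extra identical pairs reflect recent local ancestry, which the model already allows for. There is no second peak to explain.

For each pond, calculate years = τ × g/(2μL). Here g is generation time in years, μ is the mutation rate per site per generation, and L is 650. Put the bootstrap limits of τ through the same formula, and show the observed and fitted curves alongside the dates. Repeat this across the plausible rates for your snail, because halving the rate doubles the age.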